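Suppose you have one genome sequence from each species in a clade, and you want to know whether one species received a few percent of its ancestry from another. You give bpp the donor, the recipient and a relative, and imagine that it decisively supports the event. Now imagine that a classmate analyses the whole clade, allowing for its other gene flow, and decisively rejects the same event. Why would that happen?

Nobody yet knows why, but it does happen. For a weak event in Drosophila coding data, the verdict depends on which species are present and which other events are modelled. Other triplets and summary tests can all back an event that the full analysis rejects. Don't assume your organisms are exempt.

There are two untested ideas. Single sequences may constrain population sizes poorly and, when unphased, distort gene trees by mixing haplotypes. Or gene flow into an ancestor may be credited to the recipient when its close relatives are missing.

You can look for the conflict without understanding it. Randomly halve your loci and fix your priors. On one half, fit three species, about five, and all of them, running the larger sets with and without the other major events and keeping the lineages involved. A Bayes factor above 100 supports, and 0.01 or below rejects. This won't tell you which run is right, or why. So if verdicts clash or fall between those limits, write "unresolved". If they agree, confirm on the other half and report that verdict.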